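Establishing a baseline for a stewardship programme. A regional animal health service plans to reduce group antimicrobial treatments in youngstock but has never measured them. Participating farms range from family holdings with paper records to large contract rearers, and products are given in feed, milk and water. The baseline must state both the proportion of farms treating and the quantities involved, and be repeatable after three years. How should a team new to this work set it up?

Run a 12-month farm-based survey, sampling randomly within species, size and farm type. About 100 farms gives the proportion treating within roughly ten percentage points. Recruit 20% extra for dropout, or include everyone if numbers are small.

Define group treatment, then pilot on five farms. Record product, strength, amount, dates, route, and animal numbers and weights. Ask separately about feed, milk and water, including outbreak treatments and anything added on the farm. Check veterinary prescriptions and sales alongside mill and contractor records, even for reported nonusers. Products sold by vets bypass mills and farmers may omit them, so counts without veterinary records are minimums. Where paperwork is poor, collect empty packaging.

Report the percentage of farms treating, milligrams of active ingredient per kilogram of youngstock, and treatment days per 100 animal-days, weighted for your sampling. Include untreated animals in denominators.

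After three years, repeat with the same farms, months, record sources, questions and standard weights.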